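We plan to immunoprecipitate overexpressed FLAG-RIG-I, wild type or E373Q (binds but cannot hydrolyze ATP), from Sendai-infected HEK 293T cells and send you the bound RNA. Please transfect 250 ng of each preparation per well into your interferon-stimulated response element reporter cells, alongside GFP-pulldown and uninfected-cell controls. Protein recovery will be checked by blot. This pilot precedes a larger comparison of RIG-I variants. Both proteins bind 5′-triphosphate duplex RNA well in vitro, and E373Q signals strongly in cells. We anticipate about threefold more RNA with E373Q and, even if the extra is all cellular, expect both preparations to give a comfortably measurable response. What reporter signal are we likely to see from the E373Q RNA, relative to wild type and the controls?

At a fixed 250 ng, the response depends on the fraction of each preparation that is stimulatory. Wild-type RIG-I from infected cells should enrich Sendai 5′-triphosphate duplex RNA and give a signal clearly above the GFP and uninfected controls.

If E373Q captured the same amount of viral RNA within three times as much total RNA, each well would receive one third of the wild-type agonist dose. That would probably be measurable, but it assumes that cellular RNA adds to the viral RNA without displacing it.

ATP hydrolysis helps RIG-I release unsuitable RNA and sample again. E373Q lacks this release mechanism and is surrounded by a vast excess of host RNA, including duplex regions of ribosomal RNA. Much of the mutant could therefore be occupied before it meets a viral ligand. Overexpression may leave some protein free, but good binding to purified triphosphate RNA does not establish capture under this competition, and equal recovery on a blot says nothing about cargo. For illustration, a fivefold fall in viral capture combined with threefold more total RNA would leave about 7% of the wild-type dose.

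Strong signaling by E373Q does not rescue the expectation, because retention on host RNA can itself activate the mutant. That property is lost when the protein is removed. The purified RNA then meets the reporter cells' normal sensors, which should largely ignore it.

One third of the wild-type agonist dose is thus an optimistic case, and the exact signal cannot be calculated without a dose-response curve. The most likely result is a clear response to RNA from infected wild-type pulldowns and a much weaker response to E373Q RNA, at or near the GFP and uninfected controls.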